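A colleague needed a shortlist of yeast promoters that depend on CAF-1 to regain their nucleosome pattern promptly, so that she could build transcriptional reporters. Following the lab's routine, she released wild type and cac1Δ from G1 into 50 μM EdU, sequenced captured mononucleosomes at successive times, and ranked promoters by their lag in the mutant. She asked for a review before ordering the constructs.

Hold the order, because this ranking may select promoters that respond to replication stress. Although wild type copes with this EdU exposure, cac1Δ can suffer checkpoint activation and a badly disrupted S phase. Realigning time points cannot undo that. Support for the effect is qualitative, so compare labelled and unlabelled cultures for both symptoms.

Rebuild the shortlist without EdU. Make both strains uniformly heavy using ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, move them into light medium during G1 arrest, and release. Fractionate MNase-digested DNA on CsCl, then rank promoters by how slowly heavy-light profiles approach heavy-heavy profiles in the mutant relative to wild type.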